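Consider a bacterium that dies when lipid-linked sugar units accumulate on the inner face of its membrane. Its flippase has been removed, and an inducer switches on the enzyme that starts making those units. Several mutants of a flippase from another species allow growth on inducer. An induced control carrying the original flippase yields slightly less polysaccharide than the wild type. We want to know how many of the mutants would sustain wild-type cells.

A simple model shows what these observations can determine. Let S be precursor supply, F flippase capacity and D the capacity of later steps. Output is roughly P = min(S, F, D). Suppose survival requires F ≥ T(S), where the threshold T rises with supply.

Selection establishes F ≥ T(S_induced). Transfer requires F ≥ T(S_native). We therefore need the distance between the thresholds and each mutant's margin above the first.

It is tempting to take the control's output gap as that distance. But if the original flippase has ample capacity, its output is min(S, D), which contains neither T nor the mutant's F. When D limits wild-type output, native supply can greatly exceed induced supply while the yields remain close. Moreover, if newly acquired activities lie just above the first threshold, even a small rise eliminates most of them. These mechanisms are unproven, but their possibility is enough to break the inference. The second inequality needs its own experiment.

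1. Establish the first inequality properly by dropping polymer-free survivors and retransforming the other alleles.
2. Look for thin margins. Compare polymer per cell mass, colony size and shape with the wild type and the induced control.
3. Set supply to S_native by building a strain whose initiating enzyme retains native control. Provide an inducible original flippase elsewhere, and keep it on during construction to avoid selecting suppressors. Insert each mutant at the native flippase locus, preserving its promoter and ribosome-binding site.
4. Make survival depend on the mutant. Plate serial dilutions with and without inducer, and score colony size and R = uninduced count / induced count against original and unmutated foreign flippases. Because F differs among mutants, test them all.
5. Leakage adds to F, so delete the inducible copy from passing strains and verify polymer production.

The number left answers the question. State it separately from the number selected, and be prepared for it to be a minority.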